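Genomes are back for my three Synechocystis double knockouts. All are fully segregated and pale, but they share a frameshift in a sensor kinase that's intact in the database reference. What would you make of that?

My best bet is that the frameshift was already in your starting strain. Laboratory Synechocystis substrains differ from the database reference and from each other, sometimes in signalling genes, and an identical mutation in three clones usually means shared ancestry. Independent suppressors would more often be different lesions in the same gene.

Amplify about 500 bp around the site and Sanger sequence it from the actual parent stock, both single mutants and one double. Meanwhile, look at the reads and compare the variant with published sequences for your substrain. A homopolymer indel called from nanopore data could be an artefact, which the double's trace will settle. Look for mixed traces too, since this organism is polyploid and the parent could carry both alleles.

If the parent has the frameshift and is normally green, it cannot explain the paleness by itself. Record it as background, use that parent as your control and carry on. If it first appears in the single mutant used to build the doubles, it arose or became fixed at that step, and I would rebuild from a clean single, ideally in the opposite order. If only the doubles have it, take suppression seriously, particularly if they came from separate transformations. In that case, remake them under low light, around 5 to 10 µmol photons per square metre per second, and check the site as they segregate. If they will not segregate with the kinase intact, use a conditional knockdown of the second gene.

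Whichever you find, the best test of the colour is to put each deleted gene back at a neutral site. Restored pigmentation ties the phenotype to your knockouts, although the kinase could still modify it, and restoring the intact kinase would test that. Compare whole-cell spectra normalised to OD750 from cultures at matched light and density, as the peaks near 625 and 680 nm will show whether you have lost phycocyanin, chlorophyll or both.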